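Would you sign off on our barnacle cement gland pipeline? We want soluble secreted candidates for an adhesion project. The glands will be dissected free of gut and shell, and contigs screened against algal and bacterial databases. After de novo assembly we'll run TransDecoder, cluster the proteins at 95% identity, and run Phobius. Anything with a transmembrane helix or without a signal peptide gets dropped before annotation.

Contamination is the obvious hazard with a filter feeder, but your dissection and screening cover it.

I'm more interested in the handover from a step that guesses where sequences start to one that takes those starts literally. An overlong front end shifts every landmark after it, and a tool that relies on location may then give a landmark the wrong name.

In your pipeline, TransDecoder can add residues upstream of the true initiator, leading Phobius to report a signal peptide as an N-terminal membrane helix. A real cement protein would then fail both of your criteria and vanish before anyone saw its annotation.

Please add a step ahead of the filter. Hold back every protein, complete or 5′-partial, that lacks a signal peptide but has a helix starting within about 70 residues. That limit is only a working guess. Make the nearest methionine upstream of the helix its new first residue, and give it a second Phobius run, accepting the change only if a signal peptide results. Since you haven't preselected by homology, be wary of true anchors among these rescues: compare their starts with any homologs and confirm cleavage with another predictor. Then flag them, return them to the pool, and apply your filter.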